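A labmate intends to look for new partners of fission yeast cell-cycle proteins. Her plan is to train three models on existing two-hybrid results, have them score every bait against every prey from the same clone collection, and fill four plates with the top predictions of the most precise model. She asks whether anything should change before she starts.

Count the self-pairs in each model's top list before choosing one. With human two-hybrid data, a model can look excellent and produce many confirmed hits while predicting little except homodimers. Her yeast models need checking for the same behaviour, which an overall precision figure would hide.

If self-pairs are frequent, she should score them on their own. She should then exclude them from candidates and held-out positives, exclude training pairs, rerank, and compare precision again. The four plates should go to the leading pairs of different proteins from the model that wins this second comparison.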